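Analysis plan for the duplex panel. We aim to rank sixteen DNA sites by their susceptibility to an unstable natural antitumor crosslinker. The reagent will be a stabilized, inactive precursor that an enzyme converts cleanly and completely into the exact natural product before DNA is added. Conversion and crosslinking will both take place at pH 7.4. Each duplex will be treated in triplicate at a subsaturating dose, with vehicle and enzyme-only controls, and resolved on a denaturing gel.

Site rankings will be attributed directly to the natural product. A stabilized reagent needs checking against its parent when the altered molecule is what reacts with DNA, since it can favor sites the parent rejects. Here the stabilizing modification is gone before any DNA is present, and the reacting molecule is the natural product itself.

For each lane, we will calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity), confirm that the controls lack crosslinks, and average the triplicates. We will rank the sixteen sites by those means, with no additional comparison arm.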